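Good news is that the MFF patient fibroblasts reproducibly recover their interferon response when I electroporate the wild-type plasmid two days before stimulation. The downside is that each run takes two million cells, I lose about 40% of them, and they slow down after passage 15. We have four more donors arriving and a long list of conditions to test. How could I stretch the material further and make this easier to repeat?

I'd immortalise each donor's fibroblasts with hTERT and test lentiviral MFF as a replacement for electroporation. That eases the passage limit and removes the repeated cell losses, along with the incoming plasmid DNA that can itself prime interferon through cGAS and STING.

Bank the primaries first, ideally five to ten early vials per donor after mycoplasma testing, and check that consent and biosafety approval cover the work. Transduce an early culture with hTERT and keep it as a pool, since clones vary in their interferon responses. Treat two or three healthy controls identically.

Then add your working MFF isoform, untagged, or a matched empty vector, using a second selection marker. Choose a modest promoter such as PGK, because excess MFF fragments mitochondria. Aim for about 30% transduction with 4 to 8 µg/ml polybrene, so most transduced cells carry one copy. Puromycin at 0.5 to 2 µg/ml is typical, but run a kill curve. Allow six to eight weeks overall, including a week off drug before testing. A doxycycline-inducible vector is better if constant expression is poorly tolerated or you want a dose response.

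Pilot this in your current donor beside the transient rescue, because stable wild-type MFF can become excessively phosphorylated at its AMPK site, which permits fission but suppresses interferon induction. Whether this happens with low-copy lentivirus in human cells is uncertain, so check interferon rescue and the phospho-MFF to total MFF ratio against healthy controls, as well as MFF level and mitochondrial and peroxisomal morphology. If it passes, freeze a large batch and return to it every month or two. If phosphorylation is high and rescue fails, use transient expression in the hTERT cells, or stable non-phosphorylatable S146A (check your isoform's numbering), which sacrifices normal AMPK regulation.

You can also shrink the assay straight away. At 5,000 to 10,000 cells per well in 96-well plates, the 1.2 million survivors from one run fill at least 120 wells. Use the supernatant for IFN-β ELISA or a reporter bioassay and the same cells for qPCR. If you need rescue before the lines are ready, lipid delivery of modified, low-dsRNA MFF mRNA works at this scale, with a control mRNA to check for priming.

Run the long list in one patient line and one control, take the informative conditions to the other donors, and save the primaries for confirming the key results.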